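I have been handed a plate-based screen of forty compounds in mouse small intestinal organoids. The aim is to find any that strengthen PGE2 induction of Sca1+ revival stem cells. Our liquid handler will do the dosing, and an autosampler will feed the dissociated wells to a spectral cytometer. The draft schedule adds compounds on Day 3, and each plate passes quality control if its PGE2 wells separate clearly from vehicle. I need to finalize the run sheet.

I should book the liquid handler for Day 1 and put melatonin on every plate as a reference enhancer. Melatonin at 500 µM enhances the PGE2 response with Day 1 pretreatment but not with Day 3 pretreatment. PGE2 itself works at either age, so the draft could pass every plate while missing a real hit. Melatonin may only sustain the YAP activity of young cultures, or older ones may stop sensing it.

My run sheet will be as follows.

1. Seed all wells from one passage, and add candidates, vehicle or 500 µM melatonin on Day 1.
2. Stimulate half the wells of each group with 500 nM PGE2. Keep every control the same age as its test wells, because the stronger early response to PGE2 could otherwise pass for enhancement.
3. Measure the Sca1+ fraction. Melatonin wells will grow and bud less, but this is reversible and does not reflect extra cell death.
4. Subtract the vehicle value from each condition. A hit needs a combined increase larger than the compound-only increase plus the PGE2-only increase.
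5. Check that melatonin meets that rule before trusting a plate's negatives.

Other compounds need not share melatonin's timing. If any get only a late test and fail, I will split one passage into Day 1 and Day 3 arms with equal exposure times. Each arm gets vehicle, compound, PGE2, compound plus PGE2, and melatonin plus PGE2, repeated across three independent cultures. I will judge by enhancement itself, since YAP staining may not follow responsiveness.

If just one age works, I will use it, having learned that timing matters but not why. If both work, either will do. If neither works while Day 1 melatonin does, I will accept the negative for that dose and those ages. If melatonin fails too, I will fix the assay before dropping anything.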